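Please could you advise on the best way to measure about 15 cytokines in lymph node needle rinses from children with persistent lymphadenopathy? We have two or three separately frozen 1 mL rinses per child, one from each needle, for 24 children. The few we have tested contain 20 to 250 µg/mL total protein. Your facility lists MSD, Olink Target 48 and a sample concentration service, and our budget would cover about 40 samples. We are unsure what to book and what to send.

I would book one Olink Target 48 Cytokine run, without concentration, and send one sample per child. It suits dilute samples, and a plate takes 40. Check your 15 targets against the panel first. MSD is better if essential ones are missing, although duplicate wells may raise the cost.

1. Use each child's second-needle rinse, noting bloodstaining without excluding on colour alone. Without suction, a second pass into the same node can give richer, more consistent profiles than the first, though this is uncertain in diseased nodes. If needle order is unknown, pool equal volumes from the same node.
2. Thaw on ice, spin at about 2,000 g for 10 minutes at 4°C and freeze 50 µL aliquots in low-binding tubes at −80°C.
3. Use the 16 spare places for first-needle rinses from eight children, four matched sera diluted 1:100 (if available), two rinse buffer blanks and two fourfold dilutions. These check the choice of pass, blood's contribution, background and linearity.
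4. Send one aliquot of each on dry ice, stating the buffer and whether cells were removed before freezing, since lysed cells contribute cytokines.

Measure total protein on each sample and report results with and without adjustment for it, as your twelvefold range could swamp real differences.

Expect chemokines to be easier to detect than cytokines such as IL-4. If key targets are undetectable, try ultrasensitive MSD S-PLEX on spare aliquots. Concentration is the last resort, because losses are uneven with so little protein.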